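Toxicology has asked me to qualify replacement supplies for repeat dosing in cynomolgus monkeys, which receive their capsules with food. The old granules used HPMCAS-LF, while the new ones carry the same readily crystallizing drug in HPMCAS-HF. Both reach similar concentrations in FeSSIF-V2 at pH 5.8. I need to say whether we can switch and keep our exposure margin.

These matching curves arise because both grades release drug at 5.8. HF needs a higher pH than LF, though, and fed monkey intestines reportedly range from 5 to 6. Undissolved granules could hold the drug until it crystallizes.

I'll compare both with crystalline drug at pH 5.0, 5.5, 5.8 and 6.0, loading at least twice crystalline solubility, then look for crystals in the remains. If HF loses supersaturation and leaves crystals at 5.0–5.5, I'll flag possibly lower, much later exposure. Precedent is slim, so I'd want 48-hour fed plasma profiles before switching.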